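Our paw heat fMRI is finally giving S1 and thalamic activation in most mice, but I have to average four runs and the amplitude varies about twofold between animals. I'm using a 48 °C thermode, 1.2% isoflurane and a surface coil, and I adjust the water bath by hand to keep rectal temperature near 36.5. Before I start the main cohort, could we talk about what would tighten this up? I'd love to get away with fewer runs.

My first change would be the anesthetic, since 1.2% isoflurane dampens evoked responses. Try 0.5% with subcutaneous medetomidine, starting around 0.1 mg/kg then 0.2 mg/kg/h, and reverse with atipamezole. It's also analgesic, so compare both regimens in three or four mice before committing.

Next, standardize thermode position, pressure and baseline paw temperature, and verify 48 °C at the skin. Leave a minute or so between stimuli to limit sensitization.

Measure belly temperature over the cradle's pipes too. Floor heating can make it painfully hot despite normal rectal readings, and competing pain might suppress paw responses, though that's unproven. Above about 39 °C, warm the surrounding air toward 36 °C and lower the bath. Then add feedback control, with a capped bath temperature, since swings from hand adjustment can shift BOLD amplitude.

Also fix coil placement, stimulate at the same time after induction, and log breathing and oxygen saturation.

Twofold variation isn't unusual. Reanalyze your pilots using one, two and three runs, measuring percent change in a predefined S1 region, and keep the fewest that give stable amplitudes.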